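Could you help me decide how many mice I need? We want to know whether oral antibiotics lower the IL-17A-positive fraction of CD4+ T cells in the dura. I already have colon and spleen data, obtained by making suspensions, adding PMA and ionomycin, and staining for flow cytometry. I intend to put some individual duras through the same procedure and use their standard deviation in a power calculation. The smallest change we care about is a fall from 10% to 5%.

Change the preparation before estimating the variance: stimulate the dura intact, then digest it. Dural cells stimulated after dissociation are reported to survive substantially worse, so your pilot could include avoidable noise. If some subsets die preferentially, it could also carry a bias that extra mice won't remove.

1. Lift each dura off the skullcap in one piece in ice-cold PBS.
2. Incubate it for 4 hours at 37°C and 5% CO₂, submerged in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's working concentration.
3. Digest for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Two untested but reasonable additions are to maintain brefeldin A, whose block is reversible, and to add back cells pelleted from the stimulation medium.
4. Vortex, pipette firmly, filter at 70 µm and wash twice with cold PBS.
5. In a V-bottom plate, apply viability dye and surface antibodies, then fix, permeabilize and stain IL-17A.

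The survival benefit comes from a single laboratory and hasn't been quantified, so try both orders on a few matched duras with identical reagents. Record viability, cytokine signal above an intact dura given only brefeldin A, and absolute live CD4+ counts, since the dye misses disintegrated cells.

Counting error is √(p(1−p)/n) for a positive fraction p among n cells. At 10%, that is three percentage points with 100 cells and one with 900, which matters when your effect is five points.

Finally, estimate the between-mouse standard deviation s, in percentage points, using your chosen preparation. For 80% power at two-sided 5% significance, allow roughly 16s²/5² mice per group, adding a margin for a small pilot. Keep stimulating colon and spleen as suspensions, and acknowledge that difference when comparing organs.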